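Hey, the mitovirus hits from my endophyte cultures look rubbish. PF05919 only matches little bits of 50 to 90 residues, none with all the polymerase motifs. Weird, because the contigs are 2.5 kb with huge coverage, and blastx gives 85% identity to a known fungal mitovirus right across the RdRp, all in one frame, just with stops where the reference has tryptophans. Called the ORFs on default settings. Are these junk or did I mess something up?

They look like real mitoviruses translated with the wrong genetic code. Fungal mitoviruses replicate in mitochondria, where UGA encodes tryptophan. Your ORF caller treated it as a stop and chopped the RdRp into pieces.

1. Call the ORFs again with NCBI translation table 4. Select code 4 in ORFfinder, or use EMBOSS getorf with -table 4 -find 1 -minsize 300. Expect one long ORF encoding roughly 650 to 800 residues.
2. Rerun PF05919 against the new proteins. You should get a long match covering the polymerase motifs, including the catalytic aspartates.
3. Repeat blastx with -query_gencode 4, and those stops should become tryptophans. If any remain, inspect the mapped reads there for an assembly error.

Then rerun the whole assembly with table 4, since more divergent mitoviruses may have been too fragmented to register. Keep the standard code results for the cytoplasmic viruses.

An intact ORF with that coverage makes an endogenous copy unlikely. For confirmation, you want a product by RT-PCR and none from total DNA or a no-RT control. At 85% identity you have a close relative of the reference, so check the current ICTV species criteria before naming it, and specify table 4 when you submit to GenBank.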